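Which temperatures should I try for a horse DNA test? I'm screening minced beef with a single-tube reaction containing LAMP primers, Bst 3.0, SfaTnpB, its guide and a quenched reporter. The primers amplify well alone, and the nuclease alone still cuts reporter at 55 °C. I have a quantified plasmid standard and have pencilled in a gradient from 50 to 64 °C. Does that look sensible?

Scanning LAMP's usual range favours amplicon yield, which centres your gradient about 10 °C too high. Each activated nuclease cuts many reporters, so detection needs less product than a gel can show. Activity alone at 55 °C doesn't guarantee signal in the full mix.

Run 42–54 °C in two-degree steps with about 1,000 copies, judging reporter fluorescence above matched no-template controls. Dilute primers and polymerase if they suppress cleavage of ready-made amplicon, then retest with scarce template. Expect roughly 46–48 °C, although evidence across primer sets is thin and anything cooler is exploratory.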